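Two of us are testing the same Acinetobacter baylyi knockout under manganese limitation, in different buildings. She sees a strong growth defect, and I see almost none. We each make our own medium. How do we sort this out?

Swap media first, because the likeliest explanation is that yours contains more manganese, or more iron, which can mask the need for it. Each of you should grow both knockout stocks and wild type in both media, with and without about 5 µM MnCl2, in triplicate and at the same temperature. Then see what the defect follows.

1. If it follows the medium, compare water, salt grades, iron stocks, chelators and glassware. Iron salts and trace mixes can carry manganese, while extra zinc in hers could block its uptake. Run ICP-MS on both finished media, or swap components one at a time. As little as 1 µM iron can hide such a defect in some bacteria, so check whether it does here by cutting yours to the minimum wild type needs, then adding iron and manganese back separately.
2. If it follows the person or building, look at precultures and aeration. Cells from LB carry stored manganese, so wash twice, passage once in limiting medium and start at an OD600 of 0.01. Match vessels, volumes and shaking, since more oxygen can increase manganese demand.
3. If it follows the stock, check both by PCR and return to the earliest freezer vial. Yours may have a suppressor, or hers a second mutation. A. baylyi is naturally competent, so rebuilding the knockout is quick.

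Don't assume her result is the right one until manganese rescues it and wild type grows reasonably alongside. If the swap is inconclusive, run it together at one bench, then share a single batch of medium in plastic bottles.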